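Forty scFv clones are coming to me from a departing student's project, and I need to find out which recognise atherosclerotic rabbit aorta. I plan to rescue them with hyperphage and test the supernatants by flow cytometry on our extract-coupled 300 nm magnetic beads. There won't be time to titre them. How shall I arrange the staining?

The timing of my first spin matters most. Pelleting these beads ahead of anti-pVIII gives brighter, more erratic background as phage climb from 10^9 to 10^10 pfu/mL, so a prolific nonbinder could fool me. Staining with the free phage present keeps background low and stable from 10^8 up to 10^10 pfu/mL, which is what unknown titres call for. After overnight binding, I'll pipette anti-pVIII directly into each mixture at 1 µg/mL and wait one hour at room temperature. Then I'll spin, wash once with PBS and add the fluorescent secondary.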